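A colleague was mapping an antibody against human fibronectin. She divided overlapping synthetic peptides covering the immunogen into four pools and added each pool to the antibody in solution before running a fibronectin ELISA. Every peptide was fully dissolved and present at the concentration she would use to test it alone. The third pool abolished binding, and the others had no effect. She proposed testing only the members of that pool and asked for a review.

Following only the positive group deserves a second thought when the groups are large pieces of a glycoprotein and the antibody recognizes sugars. A domain expressed by itself is a different molecule from its parent subunit, and it may differ in exposure or glycan processing. It can therefore bind even though the parent did not.

Her pools, however, are mixtures of the very peptides she would test singly, at the same concentrations. Splitting a pool creates no new boundaries and involves no cellular processing. A peptide able to block the antibody alone has already had that opportunity in its pool. The three inactive pools can reasonably be set aside, and her plan is sound.

She should test each member of the third pool, with the complete pool as a positive control and with buffer and an unrelated peptide as negative controls. She should then titrate the peptides that compete. If neighboring peptides both block binding, their shared stretch is the likely core of the epitope, which she can refine by trimming the ends.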